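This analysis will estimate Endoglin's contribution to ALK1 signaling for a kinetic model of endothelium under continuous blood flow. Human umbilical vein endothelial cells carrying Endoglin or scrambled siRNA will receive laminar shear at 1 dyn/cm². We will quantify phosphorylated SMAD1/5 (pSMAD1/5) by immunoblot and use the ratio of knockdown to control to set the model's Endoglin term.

Each ratio arises from a particular serum level and shear duration, which together determine its direction. At 30 minutes it falls below one in 0.2% serum but is indistinguishable from one in 20%. At 24 hours in 20% serum it is well above one. A brief, starved assay would therefore give our sustained term the wrong sign.

We will shear in full medium (20% fetal calf serum, 50 µg/mL endothelial cell growth supplement) and sample at both times. Because residual Endoglin could suffice, an early null will not fix the term at zero. We will fit early and late contributions separately.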